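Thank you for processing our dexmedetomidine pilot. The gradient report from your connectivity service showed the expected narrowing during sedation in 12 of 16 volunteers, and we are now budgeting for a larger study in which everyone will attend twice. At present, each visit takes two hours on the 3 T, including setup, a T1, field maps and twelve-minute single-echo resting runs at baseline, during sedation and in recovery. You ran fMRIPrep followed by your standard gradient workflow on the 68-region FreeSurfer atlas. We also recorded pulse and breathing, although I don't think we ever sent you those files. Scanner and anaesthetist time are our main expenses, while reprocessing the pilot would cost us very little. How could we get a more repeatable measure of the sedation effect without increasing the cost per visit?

I'd reprocess the pilot first, then move the recovery scan time into longer baseline and sedation runs.

Please send us the pulse and breathing files, with scanner triggers and dosing times. Dexmedetomidine changes heart rate and can alter breathing, so these may explain both noise and some of the narrowing. We should compare results with and without cardiac and respiratory regressors, bearing in mind that the slower ones can also remove real arousal effects.

I'd also replace the 68-region atlas with Schaefer 200 or 400. Large anatomical regions mix networks, and a conventional top 10% threshold would leave only about seven connections each. We should test keeping 50% and 90%, and a cosine kernel alongside the usual normalised angle, checking that every affinity graph stays connected. Either change may preserve more contrast between states, though the benefit is uncertain in humans and on finer atlases. We should also align every run to one independent template, and compare range with the standard deviation of gradient scores, which depends less on the extremes. All of this can start from the existing fMRIPrep outputs.

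To choose among these, we would split each run in half and see how closely the two estimates of the sedation effect agree, relative to baseline spread. Choosing by the smallest p-value would overfit 16 people. Split halves miss day-to-day variation, so budget conservatively and fix the pipeline before the main study.

Unless recovery is a study aim, dropping it gives you 18 minutes per state, ideally as two nine-minute runs, plus any time spent waiting in the scanner for sedation to lighten. That could cut sampling noise by up to about 18%. Dexmedetomidine wears off slowly, so early recovery is a poor second baseline anyway. If you need it, keep it at one visit only.

Keep dosing, time of day and eye instructions identical across visits, and start scanning at a stable sedation score, checked again between runs. Make sure volunteers stay awake at baseline, as dozing can shrink the contrast.

Multi-echo EPI is also worth piloting if available. It improves denoising without adding scan time, at some cost in resolution or repetition time.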